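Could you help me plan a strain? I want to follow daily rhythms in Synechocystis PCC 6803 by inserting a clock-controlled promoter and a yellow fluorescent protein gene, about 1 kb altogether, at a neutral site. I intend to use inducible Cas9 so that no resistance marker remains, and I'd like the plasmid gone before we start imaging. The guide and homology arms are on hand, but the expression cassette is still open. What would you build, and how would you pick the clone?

Most people would first turn Cas9 down with a degradation tag to protect their transformants. In 6803 that works for a short insertion at rbcL, but tagged Cas9 falls short on harder edits. It can fail on a 2 kb deletion and rarely edits anything when three sites are targeted. Your insertion is also a hard edit.

Why does the weak version struggle? The likely reason is that it makes too little Cas9 to edit every chromosome copy, but that is an inference. Your choice doesn't depend on it, since untagged Cas9 is more versatile whatever the cause.

1. Drive untagged Cas9 with Ptrc, its full leader and theophylline riboswitch B. Copy both the 5′ untranslated region and the constant region along with the promoter. This is the choice that matters most.

2. Put the cassette on an RSF1010 plasmid with your repair template and a weakly expressed guide. For later removal, include the counterselection marker MazF under nickel-inducible PnrsB, with an LVA degradation tag on MazF only.

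3. Select transformants without inducer, then plate fresh colonies directly on 0.25 mM theophylline.

4. After 10–14 days, screen green, unbleached colonies by PCR for the insert and for loss of the wild-type allele. Insertions of about 1 kb are rare even with this design, so prepare to screen many. Fluorescence alone won't show that every copy has changed.

5. Expect induction to kill most cells, but don't discard the guide if it doesn't. First compare the genotypes of colonies grown with and without theophylline, because high survival can accompany full editing, as at nblA.

6. Plate a fully edited clone on 10 μM nickel without the selecting antibiotic. Roughly a quarter to three quarters of colonies will lose the plasmid, so identify them by PCR.

Start your time courses with a clone that has the reporter and lacks both the wild-type allele and the plasmid.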